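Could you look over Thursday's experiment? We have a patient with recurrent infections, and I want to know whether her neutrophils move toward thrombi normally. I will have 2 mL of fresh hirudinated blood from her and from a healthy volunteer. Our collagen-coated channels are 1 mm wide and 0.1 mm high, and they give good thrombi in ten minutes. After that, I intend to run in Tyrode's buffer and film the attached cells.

Keep whole blood flowing while you film. Switching to Tyrode's or stopping the pump slows healthy neutrophils and removes their upstream preference, probably because the attractant fades when thrombi stop growing. Your volunteer could then look defective too.

Add 1 µM DiOC6 and 2 µg/mL Hoechst directly to each sample. Perfuse at 100 s⁻¹, which is 10 µL/min in your channels, loading 0.3 mL plus dead volume. Allow ten minutes for growth, then record twenty more without changing anything. Confirm that the volunteer's cells crawl upstream before interpreting your patient's tracks.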